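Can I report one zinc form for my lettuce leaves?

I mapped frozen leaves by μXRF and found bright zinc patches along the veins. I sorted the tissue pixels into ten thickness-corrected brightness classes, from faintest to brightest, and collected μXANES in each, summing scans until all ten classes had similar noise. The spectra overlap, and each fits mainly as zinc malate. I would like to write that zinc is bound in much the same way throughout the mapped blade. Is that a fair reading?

Microbeam spectra come from the zinc in a tiny illuminated volume, so their quality depends on how much zinc is there and how long you count. People who keep only quick, clean scans can end up with "background" points that are still moderately enriched. Those may agree with the hotspots while a large, dilute pool has a different ligand, and it takes bulk XANES to reveal the difference.

You, however, summed scans in every brightness class, including the faintest. The share of mapped zinc lying within your sampled intensity range is therefore essentially 100%, and the agreement means what you think it means.

Go ahead with your statement. Fit all classes with the same standards and energy calibration, then average the fitted fractions, weighting each class by its share of the map's background-subtracted zinc counts. Show the overlaid spectra and describe how you chose the points. I would write "malate-like", because that standard can also stand in for citrate or hydrated zinc.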